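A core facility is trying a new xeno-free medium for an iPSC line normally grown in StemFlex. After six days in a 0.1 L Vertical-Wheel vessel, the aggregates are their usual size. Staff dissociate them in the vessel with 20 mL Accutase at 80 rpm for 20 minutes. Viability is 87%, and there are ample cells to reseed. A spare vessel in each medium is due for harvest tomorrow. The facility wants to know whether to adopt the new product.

**Question 1. What should staff measure tomorrow, and why is today's result insufficient?**

They should measure the fraction of cells recovered. Lysed cells and cells tangled in DNA escape counting, so high viability can accompany the loss of half a culture or more.

Before settling, they should remove 3 mL with all aggregates suspended, usually at 40–60 rpm, and note the remaining volume. The pelleted sample gets 1 mL Accutase for 20 minutes at 37°C, with a flick every five minutes and trituration only afterward. Averaging triplicate counts and dividing by three gives the culture density. They then harvest the vessel, checking for uniform turbidity as opposed to strands, clumps, or clear liquid.

Recovery equals 100% × (harvest density × resuspension volume) / (culture density × remaining volume).

**Question 2. Suppose the sample implies 100 million cells in the vessel, but the harvest contains 45 million. Is a shorter digestion the answer?**

It may not help. Recovery is 45%, yet both portions spent equally long in Accutase. The difference points toward agitation, with the new medium making cells more vulnerable to shear. Stirring longer to clear leftover clumps is also risky, since lysis and incomplete dissociation can occur together. Staff should compare lower speeds, gentle dissociation outside the vessel, and several levels of Pluronic in the culture. Neither the mechanism nor these remedies is established, so they should retain StemFlex while testing.

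**Question 3. What would justify adoption?**

Recovery, measured at every harvest, must meet a limit drawn from replicate StemFlex harvests. It must hold, along with fold expansion and morphology, for three or more serial vessel passages using the intended harvest, because growth can fade after a strong start. Log cumulative expansion should be linear in time. Failure would not rule out the medium with adaptation, more feeding, or gentler passaging.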